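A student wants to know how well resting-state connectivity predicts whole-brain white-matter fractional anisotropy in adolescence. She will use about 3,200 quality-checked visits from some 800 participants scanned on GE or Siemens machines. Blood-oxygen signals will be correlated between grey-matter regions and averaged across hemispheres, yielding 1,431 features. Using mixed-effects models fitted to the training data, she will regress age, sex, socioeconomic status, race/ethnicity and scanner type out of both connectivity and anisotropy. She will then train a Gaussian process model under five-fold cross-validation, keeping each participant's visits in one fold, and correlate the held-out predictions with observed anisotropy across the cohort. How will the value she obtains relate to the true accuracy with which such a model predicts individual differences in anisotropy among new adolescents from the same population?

Each processing step can do something besides its intended job. Scanner correction removes average offsets, but may leave differences in variance or between individual machines. To create apparent accuracy, these leftovers must be recognisable in connectivity and also predict residual anisotropy. The main route, a shared GE versus Siemens shift, has been removed from the target, and thousands of training visits estimate that shift well. Unequal variance alone does not predict whether someone lies above or below the mean. What remains is probably small, and would also be present in new adolescents scanned on the same machines. Correlations within each scanner type would provide a simple check.

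The mixed models could remove too much if participant intercepts were subtracted along with the covariates, since those intercepts contain the stable individual differences of interest. The stated plan removes only the named covariates, however, so subtracting the fixed effects in both training and test data preserves that signal.

Repeated visits could let the model recognise individuals, but keeping each participant in one fold closes that route, and fitting the corrections on training data keeps the test outcomes unseen. Repeats affect precision, which is governed more by 800 people than by 3,200 visits.

Her correlation should therefore be a close, approximately unbiased estimate of accuracy in new adolescents from the same population and scanners. It may be slightly low because each model learns from about 640 participants, and its sampling uncertainty will be roughly ±0.05 to ±0.07. It describes prediction of measured anisotropy after adjustment for the listed covariates.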